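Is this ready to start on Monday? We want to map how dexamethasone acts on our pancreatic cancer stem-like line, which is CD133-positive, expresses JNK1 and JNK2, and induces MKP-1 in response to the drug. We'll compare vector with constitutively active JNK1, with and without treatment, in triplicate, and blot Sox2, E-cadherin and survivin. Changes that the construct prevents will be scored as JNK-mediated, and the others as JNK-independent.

Look at what your scoring rule asks of the construct: a single kinase has to substitute for every relative that the treatment turns off. If those relatives look after different proteins, it will protect only its own share, and the remainder will seem unconnected to the family.

In your cells JNK2 stays exposed to MKP-1. The available evidence, which is slight, links Sox2 and E-cadherin mainly to JNK1 and survivin mainly to JNK2. You could get two handsome rescues and then label survivin JNK-independent when it is probably JNK-mediated too.

Start the cultures, but change the second category to "not restored by JNK1", and regard another isoform as a leading candidate for anything that lands there. Order siRNAs against JNK1 and JNK2, use them separately, confirm that each leaves the other kinase alone, and blot all three outputs. Add two different pan-JNK inhibitors without dexamethasone, and knock down the glucocorticoid receptor and MKP-1 in turn with it. If survivin falls with the inhibitors, follows JNK2 and is protected by the upstream knockdowns, call JNK2 the probable route and test an active JNK2 rescue.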